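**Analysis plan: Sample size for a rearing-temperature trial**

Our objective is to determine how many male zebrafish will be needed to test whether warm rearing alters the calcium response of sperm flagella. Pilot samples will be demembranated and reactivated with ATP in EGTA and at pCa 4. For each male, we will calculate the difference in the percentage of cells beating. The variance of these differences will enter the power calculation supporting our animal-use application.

The variance must come from conditions that permit beating in both solutions. In this preparation, ATP above 50 µM raises frequency in EGTA but lowers reactivation, most severely at pCa 4, where 150–200 µM can bring it to zero. Selecting ATP for fast controls could therefore leave differences that reflect only control variation, making the sample size misleading. We will accept slower beating and calculate animal numbers from paired measurements at 50 µM ATP with 50 µM ADP, retaining those concentrations in both solutions for the main trial.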